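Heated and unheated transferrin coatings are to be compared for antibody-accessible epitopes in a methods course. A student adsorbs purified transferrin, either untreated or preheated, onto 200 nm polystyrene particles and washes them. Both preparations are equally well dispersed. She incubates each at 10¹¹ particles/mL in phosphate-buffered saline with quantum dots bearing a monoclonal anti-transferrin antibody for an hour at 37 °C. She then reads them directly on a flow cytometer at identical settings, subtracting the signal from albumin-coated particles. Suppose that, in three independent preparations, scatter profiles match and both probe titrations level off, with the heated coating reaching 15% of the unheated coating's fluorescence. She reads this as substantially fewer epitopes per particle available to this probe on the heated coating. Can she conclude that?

The concentration catches my eye first. At 10¹¹ particles/mL there are 100 particles in a picolitre, and a cytometer illuminates something on the order of picolitres or more. Read directly, these samples will put many particles in the beam together, so she can't treat an event as one particle.

But could that manufacture the difference? She would need far fewer particles contributing to each heated reading, roughly sevenfold fewer if the response is proportional. Both preparations are at the same concentration, equally dispersed and read at identical settings, and their scatter profiles match. The crowding should therefore be the same, and comparing equal crowds still tells her which particles carry more label on average.

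Unbound quantum dots are in the beam too. They raise the background, and with this much coincidence the instrument's baseline handling could affect the exact ratio. Still, the albumin particles provide a reference for free probe and nonspecific sticking. If she were merely seeing all the dots in the suspension, equal probe additions would look alike and subtraction would leave nothing. A reproducible, saturating signal that depends on the coating points to binding, though I wouldn't take 15% as a calibrated epitope count.

Could the heated coating have just as many sites but bind more weakly? At a single probe concentration that would be a real alternative, but then adding probe should keep closing the gap. Both titrations level off, which also argues against the probe running out. The same dots are used in the same buffer, and they never experienced the preheating, so there is no good mechanism for a sevenfold change in their brightness.

Heating might instead reduce how much transferrin adsorbs, turn the epitope towards the plastic, unfold it or bury it where a bulky quantum dot cannot reach. She can't distinguish those, and it would matter if she claimed that each transferrin molecule had lost its epitope. Yet every one of them leaves fewer epitopes per particle available to this probe, which is all she says.

So yes, with a difference this large across three independent preparations, she can conclude that the heated coating offers this probe substantially fewer epitopes per particle.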